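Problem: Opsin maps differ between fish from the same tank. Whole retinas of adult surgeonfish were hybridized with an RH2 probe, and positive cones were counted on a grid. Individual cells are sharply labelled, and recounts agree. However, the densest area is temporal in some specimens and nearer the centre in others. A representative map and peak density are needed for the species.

Likely cause: Hybridization may have removed patches of photoreceptors or left areas poorly labelled. This lowers densities and shifts peaks even when surviving cells look excellent. Additional sites and shrinkage corrections cannot replace absent cones.

Remedy: Obtain densities from unhybridized retinas, and use the probe to decide which cone type to count.

1. Collect both eyes with orientation marks. Hybridize one and prepare the other as an ordinary fixed wholemount.

2. Examine intact patches in all regions of the hybridized retina under fluorescence and brightfield. Score the labelled type and its positive fraction for your species and lighting.

3. With the ordinary mount photoreceptor side up, record single cones and double-cone pairs separately at about 200 systematic random optical fractionator sites. Seek a coefficient of error below 0.1, and use a finer grid around peaks.

4. Convert each tally to density by dividing by frame area in mm². When each pair has one positive member, use pair density, since counting both members doubles the answer. For partial expression, pair density can be multiplied by mean positive members per intact pair from the corresponding region of the opposite eye. This extension is unvalidated and requires symmetrical eyes and truly negative unlabelled cells.

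5. Locate peaks after Gaussian smoothing, with the kernel matched to site spacing.

Verification: Expect roughly two pairs for each single cone in a square mosaic. Evidence for processing loss is limited and no general correction exists, so divide labelled by morphological density in each region. Values under one point to missing cells or failed labelling if the whole type expresses the opsin, though shrinkage can conceal this. View low patches in brightfield before interpreting them.

Exception: If positive cones look identical to negative ones, map the signal itself, replicate across fish, and regard absolute values as probably low. Show very scarce cells as points instead of contours.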